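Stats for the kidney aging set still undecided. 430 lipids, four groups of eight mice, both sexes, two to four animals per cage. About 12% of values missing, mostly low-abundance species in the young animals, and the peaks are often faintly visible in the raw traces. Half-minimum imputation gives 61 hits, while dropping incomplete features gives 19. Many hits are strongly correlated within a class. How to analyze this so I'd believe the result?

I would recover the missing peaks from the raw data, then fit a model that accounts for cage. Neither count is trustworthy yet: half-minimum imputation distorts variance and fold changes, while dropping incomplete features discards the lipids that may change most with age.

1. Reintegrate all samples at the expected mass and retention time, blind to group, and treat the blanks identically. A faint measured peak usually beats an imputed one.

2. Keep lipids with a pooled QC CV below about 30% and signal at least three times the blank in 75% of any one group. Normalize to class internal standards and tissue amount, then take log2.

3. Treat remaining low-signal gaps as left-censored, using Tobit regression with the same design, or QRILC imputation as a simpler approximation. Report lipids almost absent in young mice as detection counts, without fold changes.

4. Fit age and sex in limma with trend=TRUE, blocking on cage through duplicateCorrelation. Include batch if needed, and keep the age by sex interaction secondary, since it will have little power. Fix the contrasts beforehand and use Benjamini-Hochberg at 5%.

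5. Test class totals or class mean log abundances too, then look for chain length and unsaturation trends. Twenty correlated species may be one biological finding. Benjamini-Hochberg generally tolerates that correlation, but enrichment tests that assume independence overstate it.

6. Repeat the analysis on cage means, leaving out one cage at a time, and with the alternative missing-value treatments. You have only about two to four cages per group, so expect weaker p-values and judge mainly the stability of the effects.

I would believe hits that pass the primary analysis, keep their direction and approximate size in those checks, and look real in the chromatograms. Plot each with individual mice colored by cage, and report confidence intervals. Label imputation-dependent hits as exploratory, and confirm the main findings by targeted measurement, ideally in a new cohort.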